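A preparation that retains some forms of an analyte better than others lowers the total and alters the apparent composition.

Versican, a proteoglycan of the artery wall, illustrates this. Ion exchange enriches it through its charged sugar chains, but in diseased tissue one end is often clipped off. Lacking chains, that piece leaves the column early and is underrepresented in the fraction analysed.

The division can also be biological. Cells given a fluorescent form of the lipid sulfatide export most of its labelled breakdown products, so cell extracts alone understate turnover. The mechanisms differ, but in each case the products of breakdown part company with their parent before measurement.

Consider a worked case.

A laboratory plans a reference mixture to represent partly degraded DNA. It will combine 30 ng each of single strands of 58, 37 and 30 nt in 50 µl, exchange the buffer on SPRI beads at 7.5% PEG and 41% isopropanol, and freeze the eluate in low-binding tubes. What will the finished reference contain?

Once again, a parent and its fragments face a step from which only one fraction is saved. The two short strands correspond to the clipped versican and the exported lipids, and the supernatant carries them off. Known recoveries predict about 24 ng of the 58-mer, 3 ng of the 37-mer and 1 ng of the 30-mer. A reference labelled as one third intact by mass would be about 85% intact.

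The isopropanol required climbs sharply as strands shorten, with half recovery near 39%, 48% and 53% for these three lengths. The laboratory should therefore bind at 54.5%, adding 234 µl of beads (20% PEG, 2.5 M NaCl) and 341 µl of isopropanol. Even then only about 60% of the 30-mer returns, so obtaining 30 ng takes about 50 ng. Each input should be set from that oligo's own recovery, measured by fluorometry, and the final mixture verified by electrophoresis.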